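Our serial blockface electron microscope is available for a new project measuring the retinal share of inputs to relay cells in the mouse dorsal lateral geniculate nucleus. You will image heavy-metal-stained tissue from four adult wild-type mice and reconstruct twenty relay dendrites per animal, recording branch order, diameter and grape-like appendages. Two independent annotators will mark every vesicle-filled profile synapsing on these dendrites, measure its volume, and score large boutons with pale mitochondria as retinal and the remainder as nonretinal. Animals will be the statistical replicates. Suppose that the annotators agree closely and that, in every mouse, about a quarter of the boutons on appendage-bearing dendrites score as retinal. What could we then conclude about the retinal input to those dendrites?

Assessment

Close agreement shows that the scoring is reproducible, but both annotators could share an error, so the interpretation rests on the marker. Retinal terminals are typically large with pale mitochondria, but the rule needs the converse to hold for every vesicle-filled profile counted. In this nucleus, some of those profiles are not axonal. Interneuron dendrites form presynaptic swellings, called F2 boutons, which cluster beside retinal terminals at grape-like appendages. Could they pass the same test?

Only experimental findings can answer that. F2 boutons can match retinal ones in volume, and their mitochondria are sometimes pale or hard to classify. The evidence is limited and varies between laboratories, so this is a risk to measure in these stacks. If, for illustration, five of every twenty-five accepted boutons were F2, the estimate would fall to twenty percent without disturbing agreement between annotators or animals.

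The result would establish that about a quarter of the boutons look retinal, while leaving their origin provisional and the count possibly too high. Proceed with the imaging, but search each candidate's whole surface for incoming synapses and follow its parent process. Any that receives a synapse or arises from a dendrite should leave the retinal class.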